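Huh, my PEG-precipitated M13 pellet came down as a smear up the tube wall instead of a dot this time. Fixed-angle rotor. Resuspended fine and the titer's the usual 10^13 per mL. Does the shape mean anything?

No, with normal resuspension and your usual titer, the prep is fine. In a fixed-angle rotor, the precipitate hits the outer wall and then slides down, and M13 often stays there as a streak. Small differences in tube surface, fill volume or spin can change how far it travels.

The only risk is leaving some behind, so next time:

1. Mark the outward side of the tube so you know where to look.
2. After decanting, spin briefly in the same orientation and pipette off the remaining PEG.
3. Rinse that whole wall with your resuspension buffer, letting it soak for ten minutes if the film is stubborn.

You can use this batch as usual.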